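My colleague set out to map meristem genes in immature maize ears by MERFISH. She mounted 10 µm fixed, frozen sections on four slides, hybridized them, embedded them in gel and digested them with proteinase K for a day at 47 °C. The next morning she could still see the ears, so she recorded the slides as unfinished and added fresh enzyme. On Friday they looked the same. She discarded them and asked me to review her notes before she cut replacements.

Nothing in these notes shows that the slides had failed. The outlines were probably cell walls, which proteinase K cannot remove. If she requires an invisible section, she could throw away every replacement too, without ever learning whether its transcripts were detectable.

The repeat should end digestion by the clock: one day at 47 °C, then enzyme-free clearing buffer at 37 °C for one to four days. A lingering outline does not justify another dose.

Her notes also lack the observations that should determine acceptance. She needs 10× DAPI-channel images at identical illumination before and after a 3–8 hour photobleach in 70% ethanol, all ahead of hybridization. Another inspection belongs on the run day, before staining, with 3 extra hours of bleaching for persistent brightness. A slide passes when its autofluorescence has declined and successful DAPI and PolyT staining shows nuclei well above background.

This schedule is borrowed from wheat and has not been optimized. I recommend a small maize pilot with spare sections, checking that established meristem markers decode in their proper places.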